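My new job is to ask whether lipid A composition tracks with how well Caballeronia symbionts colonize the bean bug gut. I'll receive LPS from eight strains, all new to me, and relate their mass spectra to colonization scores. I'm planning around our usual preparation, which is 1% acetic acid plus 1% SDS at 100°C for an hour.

First I'll confirm cleavage on a little of each, running equal treated and untreated amounts on a silver-stained gel with a proven control. This recipe works on some Burkholderia pseudomallei strains and fails on another. Caballeronia may or may not behave similarly, but I could end up correlating colonization with release efficiency.

Wherever intact LPS lingers, I'll take both reagents to 2%, then 4% if necessary, sampling four-hour incubations hourly. Escalating also means comparing a second hydrolysis method and checking my control for acid damage. I'll profile each symbiont under its mildest successful conditions.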